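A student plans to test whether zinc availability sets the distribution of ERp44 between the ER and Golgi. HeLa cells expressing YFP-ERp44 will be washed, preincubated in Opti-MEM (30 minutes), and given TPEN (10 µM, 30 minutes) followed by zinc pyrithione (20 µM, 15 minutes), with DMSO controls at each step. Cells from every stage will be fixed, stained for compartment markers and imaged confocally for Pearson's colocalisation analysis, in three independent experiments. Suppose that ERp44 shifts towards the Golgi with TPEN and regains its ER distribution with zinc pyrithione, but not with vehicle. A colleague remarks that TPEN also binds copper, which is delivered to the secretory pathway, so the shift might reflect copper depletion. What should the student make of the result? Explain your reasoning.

The colleague's chemistry is sound: TPEN binds copper even more tightly than zinc, so the TPEN step alone cannot identify the metal responsible. The question is whether copper depletion could also explain the reversal.

For that to happen, zinc pyrithione would have to restore copper to the secretory pathway within 15 minutes. One possible route is displacement of copper from TPEN by the added zinc. However, TPEN prefers copper(II) by roughly four to five orders of magnitude, and zinc is supplied at only twice the chelator concentration. Zinc will fill the unoccupied TPEN and replenish cellular pools, while captured copper stays largely bound. Pyrithione can also carry copper, but washed cells in Opti-MEM have only traces available, against 20 µM added zinc. A shift caused by copper loss should therefore largely persist, whereas this one reverses.

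Another possibility is that the treatments alter Golgi pH, which influences ERp44 client binding and retrieval. This would require TPEN to disturb pH appreciably and zinc pyrithione to correct it independently of zinc supply. TPEN at 10 µM is far below the millimolar concentrations at which simple weak bases such as ammonium are used to neutralise the Golgi, so that is an unlikely explanation. The lack of recovery with vehicle also excludes elapsed time and handling as causes of the return.

The student should conclude that zinc availability controls the ER–Golgi distribution of YFP-ERp44 under these conditions, with depletion favouring the Golgi and resupply restoring the ER pattern. The rescue already answers the copper objection well. Whether zinc acts by binding ERp44 directly is a separate question that localisation alone does not settle.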